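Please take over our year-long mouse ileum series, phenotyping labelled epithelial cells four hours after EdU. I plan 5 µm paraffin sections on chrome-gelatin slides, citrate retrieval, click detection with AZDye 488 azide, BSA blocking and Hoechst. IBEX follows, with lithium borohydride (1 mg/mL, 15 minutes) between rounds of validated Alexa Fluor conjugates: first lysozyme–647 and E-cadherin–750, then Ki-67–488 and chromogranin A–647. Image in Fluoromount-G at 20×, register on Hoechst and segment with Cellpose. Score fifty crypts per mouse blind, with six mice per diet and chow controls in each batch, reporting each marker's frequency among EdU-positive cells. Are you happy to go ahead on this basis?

Following one section through the protocol, I first consider whether it will survive. Citrate retrieval and repeated coverslip removal can lift tissue, but chrome-gelatin aids adhesion, Fluoromount-G soaks off in buffer, and losses would be visible. The copper reaction precedes the antibodies, so it shouldn't damage their fluorophores. Hoechst withstands borohydride, making it a suitable registration marker.

Next I look at the reused channels. Lysozyme and chromogranin A share Alexa Fluor 647, a cyanine that borohydride readily reduces, so carryover there seems unlikely. EdU and Ki-67 share the 488 channel. AZDye 488 is essentially equivalent to Alexa Fluor 488, which is used in IBEX, so I expect it to fade. However, click labelling of DNA can be far brighter than direct antibody staining, and even a small remainder could rival the Ki-67 signal. Validating the antibodies doesn't establish that the EdU signal disappears.

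Any remainder would be nuclear and would sit in exactly the cells being scored. Since nearly all cells labelled four hours earlier should really express Ki-67, the artefact would look entirely plausible while hiding any dietary change in the negative fraction. Chow controls would carry the same error.

I also consider segmentation, since Paneth cells lie against dividing stem cells and could lend them lysozyme signal. Thin sections and E-cadherin boundaries limit that reasonably well. Few EdU-positive cells should express lysozyme or chromogranin A after four hours, but that reflects the chosen time point.

I would go ahead with one change, moving Ki-67 to a validated conjugate in a channel that never contains EdU, such as the unused 555 channel. I am unsure how much click signal would survive bleaching, but fairly confident that any carryover would go unnoticed, and separating the two nuclear signals cheaply removes that risk from a year of work.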